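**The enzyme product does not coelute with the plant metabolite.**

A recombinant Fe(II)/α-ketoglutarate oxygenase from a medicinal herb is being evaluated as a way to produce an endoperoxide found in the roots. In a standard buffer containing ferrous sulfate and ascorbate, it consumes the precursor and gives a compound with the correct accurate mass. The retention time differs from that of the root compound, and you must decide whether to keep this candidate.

Rejecting the candidate now could discard the right enzyme. Excess Fe(II) in the buffer can attack a newly formed endoperoxide and turn it into an equally heavy isomer.

Purify the protein without chelators and assay it with no iron supplement, letting its bound metal do the work. Include a separate 100 µM FeSO₄ reaction, and quench without acid. If only the unsupplemented product coelutes with the root compound, use that condition for production. This cause is largely inferred, so verify it by incubating the root compound with just Fe(II) and ascorbate in buffer.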